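When you image genetically encoded redox sensors in tissue whose antioxidant metabolism is impaired for weeks, the sensors themselves may go dark. In older adult fly neurons with pentose phosphate pathway knockdown, the NADPH sensor iNap1 and the peroxide sensor HyPerRed appear to lose all fluorescence while controls fade less, though this evidence is anecdotal. An ordinary age-matched comparison could then cost you the late time point, or suggest less peroxide in stressed cells.

Prolonged redox imbalance may disable the sensors, or sick neurons may simply hold less transgenic protein, which would also dim a reference fluorophore. The loss isn't established for other sensors, tissues or chronic stresses, so pilot those too.

Before committing a cohort, image a few control, manipulated and sensorless samples at the latest planned age with identical settings. Suspect failure if both sensors dim together, since oxidation should lower iNap1 excited at 405 nm and raise HyPerRed. Then apply an oxidant and reverse it. One recipe that works in digitonin-permeabilized larval eye discs is 100 µM cumene hydroperoxide then 40 µM NADPH for iNap1, and 600 µM H2O2 then 10 mM pyruvate for HyPerRed. Try that first in adult tissue. If control and manipulated samples both exceed background and respond, image as planned. Otherwise, report dark or unresponsive samples as unmeasurable and image earlier.

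Both sensors remain measurable in larval eye discs, and in adult fly brains after five days of knockdown. In the discs, glucose-6-phosphate dehydrogenase (G6Pdh) knockdown raises the baseline HyPerRed/GFP ratio. However, iNap1 appears saturated there, which can hide NADPH depletion, so compare its baseline with its signals after oxidant and after NADPH. Ordinary age-matched comparisons remain valid for histology and behaviour.

One way to measure late damage without a sensor is to stain fixed brains for the lipid oxidation product 4-hydroxynonenal (antibody 1:100) and divide by N-cadherin staining (1:10) in the mushroom body calyx. In fly brains at twenty days, this signal rises with neuronal G6Pdh knockdown but not with 6-phosphogluconate dehydrogenase knockdown. Both cause neurodegeneration, so a negative stain does not mean the tissue is unharmed.

Reserve animals for a sensor-independent damage marker at late time points, and confirm that your sensors are visible and responsive in every genotype at every age you compare.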